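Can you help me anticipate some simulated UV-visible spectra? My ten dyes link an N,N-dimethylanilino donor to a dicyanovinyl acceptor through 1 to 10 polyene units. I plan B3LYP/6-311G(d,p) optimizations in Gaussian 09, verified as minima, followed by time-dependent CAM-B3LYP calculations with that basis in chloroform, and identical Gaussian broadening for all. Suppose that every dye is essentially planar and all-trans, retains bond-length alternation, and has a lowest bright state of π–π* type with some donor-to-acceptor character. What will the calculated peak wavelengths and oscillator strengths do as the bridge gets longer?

Lengthening a planar, all-trans bridge spreads the π system and lowers the π–π* excitation energy. Because bond-length alternation persists, that energy approaches a finite limit, so you won't get the nearly constant wavelength increment of a symmetric cyanine. Meanwhile, the transition dipole grows along the molecular axis. Oscillator strength is proportional to the excitation energy times the square of that dipole, and the dipole's growth outweighs the falling energy. CAM-B3LYP's long-range exchange largely prevents spuriously low charge-transfer states in the longer dyes.

Chloroform will stabilize the more polar excited state, by roughly a few tenths of an electronvolt relative to the gas phase. To overturn the trend, that shift would have to shrink with length enough to cancel a drop approaching 1 eV across the series. With the same modestly polar solvent and the same type of state throughout, it should vary only slightly and smoothly, moving all the bands to the red while preserving their order.

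Expect the peak wavelength to increase monotonically, from roughly 400–450 nm for the shortest dye to roughly 600 nm for the longest. The first steps should be a few tens of nanometres, dwindling to around ten or less. Oscillator strength should rise steadily, from roughly 1 to around 4 or 5, so with identical broadening the bands will grow taller as they move to the red and crowd closer together.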